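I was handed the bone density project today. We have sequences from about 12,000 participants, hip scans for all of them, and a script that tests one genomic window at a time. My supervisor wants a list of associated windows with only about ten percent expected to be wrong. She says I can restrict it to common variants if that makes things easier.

Linked variants share association signal, so my null windows can look impressive. I need knockoffs, artificial genotypes that pick up the same borrowed signal. My first instinct is a hidden Markov generator with 50 states, but paired with marginal p-values it can overshoot the false discovery target. Keeping only common variants won't protect me.

I'll use sequential regression instead. After grouping tightly linked variants, I'll predict each dosage from correlated neighbors outside its group plus their knockoffs so far, then add shuffled residuals. I'll make five copies jointly and compute −log10(p) the same way throughout, including ancestry components.

Each window's margin will be its best score minus the median of the remainder. I'll keep real winners at the lowest margin cutoff where (1 + knockoff wins)/(5 × max(1, real wins)) is at most 0.10.

Can I trust that here? Support comes from simulation, so I must check this generator with this score. I'll plant realistic effects in hundreds of artificial traits and average the share of selected windows lacking a causal variant, entering zero for empty lists. Shuffling bone densities would miss the problem, since no signal would remain to borrow.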